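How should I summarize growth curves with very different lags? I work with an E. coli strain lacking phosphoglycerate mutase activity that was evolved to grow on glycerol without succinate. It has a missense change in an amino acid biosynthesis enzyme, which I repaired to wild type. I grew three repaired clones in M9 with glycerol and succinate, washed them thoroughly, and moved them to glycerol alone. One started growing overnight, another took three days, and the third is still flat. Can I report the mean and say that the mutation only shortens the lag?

Best answer: Those curves cannot support that claim yet. Erratic lags suggest suppressors, and your starter medium may have enriched them.

Succinate allows the repaired cells to grow, but the glycerol beside it rewards any cell that recovers the evolved ability. If your mutation removes feedback inhibition, many other changes could do the same. Each starter then delivers a different number of mutants, which gives a different lag however thoroughly you wash. Repeat the experiment, paying most attention to the first step.

1. Take glycerol out of the starters. Try M9 with 40 mM succinate and, as a first guess, 5 to 10 mM xylose. Like glycerol, xylose supplies metabolism above your block, but it enters by another route.
2. Keep glycerol out of recovery plates and maintenance cultures too. Streak glycerol freezer stocks to single colonies, verify the gene, and minimize passaging.
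3. Grow about eight starters from separate colonies, since wells from one starter share its mutants. Grow the evolved parent in the same medium.
4. Wash three times in carbon-free M9, spinning at 6,000 × g for three minutes.
5. Inoculate M9 containing 20 mM glycerol at OD600 0.01. Add succinate to parallel wells to check viability.
6. Measure for five days or more and show every curve, because a mean hides escape.
7. Sequence the entire repaired gene in anything that grows, including your two current cultures. A suppressor need not affect the original codon. If the gene is unchanged, retest isolates and sequence their genomes.

The mutation looks necessary if the parent grows reliably while viable repaired clones do not. It looks dispensable if they grow uniformly without new mutations.

Support for xylose is limited to a different genetic background, and it could reward your strain's bypass. Compare it with other candidate starters, and keep whichever supports both strains, preserves the parent's phenotype, and gives the least escape.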